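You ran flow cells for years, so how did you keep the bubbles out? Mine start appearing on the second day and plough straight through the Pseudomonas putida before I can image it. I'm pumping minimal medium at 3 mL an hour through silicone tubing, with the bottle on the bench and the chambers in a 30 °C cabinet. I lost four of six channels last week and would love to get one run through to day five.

Your medium is most likely releasing dissolved air as it warms from the bench to 30 °C. I would make these changes, in this order:

1. Keep the bottle in the cabinet, equilibrated overnight, or in a bath a degree or two warmer. Ideally, let it cool only to that temperature after autoclaving, and never top up with cold medium.
2. Fit a bubble trap just before each channel, inside the cabinet. An upright, capped syringe barrel partly filled with medium works.
3. Avoid suction, which draws air through silicone and loose joints. Put the pump upstream, raise the bottle, shorten the inlet tubing and check that the vent filter is dry.
4. Raise the waste outlet 10 to 20 cm above the chambers, since slight back pressure helps keep gas dissolved.

Before inoculating, flush quickly, tap out trapped air and run sterile medium for two days, watching where bubbles first appear. Bubbles starting inside the cabinet suggest warming, a string from one connector means a leak, and bubbles before the pump suggest a restricted inlet or vent.

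If they persist, use less permeable tubing such as PharMed upstream, keeping some silicone just before the traps for oxygen supply. Standing the chambers with their outlets uppermost helps strays leave before they grow. Clamp both ends, with the pump stopped, whenever you move them for imaging.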